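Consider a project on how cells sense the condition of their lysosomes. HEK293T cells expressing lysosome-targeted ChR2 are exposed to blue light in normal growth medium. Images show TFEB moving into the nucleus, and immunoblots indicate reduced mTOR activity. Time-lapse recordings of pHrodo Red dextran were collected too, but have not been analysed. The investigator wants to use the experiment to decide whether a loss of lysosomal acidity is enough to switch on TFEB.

Establish which way lysosomal pH moved before interpreting TFEB. Subtract the background from the pHrodo recordings, divide by the prestimulation value, and compare this F/F0 with identically illuminated tag-only cells. Brightening means acidification.

Expect brightening within roughly one to three minutes. Although ChR2 conducts protons, it acidifies these lysosomes while V-ATPase is working. Repeating with bafilomycin A1 should reverse the direction. ChR2 inhibits mTOR and moves TFEB despite this initial acidification, so neither response demonstrates lost acidity. Reading them that way would build the conclusion on a pH rise that was never shown.

To address the original question without inhibitors, coexpress lysosomal NpHR3.0, a chloride pump, with lysosomal pHluorin. Stimulate at 594 nm, image with dim 488 nm light, and confirm that pHluorin brightens before scoring TFEB.

Whether NpHR3.0 moves TFEB, and how long its pH shift lasts, are not established, so measure both. Even a positive result cannot isolate pH from changes in voltage and other ions. These directions rest on one cell line and need rechecking elsewhere.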